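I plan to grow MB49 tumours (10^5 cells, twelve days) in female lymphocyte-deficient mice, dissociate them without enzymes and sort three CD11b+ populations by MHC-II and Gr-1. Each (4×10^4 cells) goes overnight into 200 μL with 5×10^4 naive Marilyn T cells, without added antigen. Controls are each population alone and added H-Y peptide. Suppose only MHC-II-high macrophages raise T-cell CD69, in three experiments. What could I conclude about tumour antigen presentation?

The strength of your design is that the hosts are female, so the male-derived MB49 tumour is the only source of H-Y, provided your Marilyn donors are female too. Marilyn cells recognise a Dby peptide on I-Ab, and without added peptide, the sorted cells must supply that antigen themselves.

My first concern is that cytokines, particularly type I interferon, can raise CD69 without antigen recognition. Your controls don't exclude this. However, it would require enough cytokine to activate naive cells from just one of three myeloid populations taken from the same tumour, and that one happens to carry the most restricting molecule. Cognate recognition is the likelier explanation, especially if a distinct CD69-bright subset appears. An I-Ab-blocking antibody or T cells of irrelevant specificity would confirm it.

The second concern is who does the presenting. Stray tumour cells are unlikely to account for the result, since few should survive a CD11b sort with doublet exclusion and they are poor stimulators of naive T cells. CD11b+ dendritic cells matter more, because they share your gate and a small number can be potent. They would change the cell assignment while leaving host presentation intact, so check F4/80 or CD64 before calling the whole fraction macrophages.

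You could reasonably conclude that the MHC-II-high macrophage fraction acquires tumour H-Y, most likely within the tumour, and presents enough of it ex vivo to trigger early activation of naive CD4 T cells, without prior help from host lymphocytes. If the other fractions respond to added peptide by activating the T cells, they probably lack sufficient naturally loaded antigen. If they still fail, low MHC-II or suppression could explain it. The result would not establish priming in vivo, proliferation or tumour rejection.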